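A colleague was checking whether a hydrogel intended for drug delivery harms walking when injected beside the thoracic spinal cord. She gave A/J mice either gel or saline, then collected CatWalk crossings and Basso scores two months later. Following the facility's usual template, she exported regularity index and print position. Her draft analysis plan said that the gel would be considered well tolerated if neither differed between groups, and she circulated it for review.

This rule could pass a harmful gel. Even without cord damage, A/J mice show abnormal print positions and regularity of roughly half the maximum. Mild damage may barely move either measure, so similar group means would offer little reassurance.

Please return to the recordings and export the support data. The leading outcome should be girdle support, calculated as time on the front pair alone or the hind pair alone, divided by analyzed time and multiplied by 100. Follow it with the percentage of time on all four paws. A mouse whose step order was always irregular can still change how it carries its weight.

Use each animal's mean over at least three continuous crossings. Compare gel with saline in two-sided tests, with and without speed adjustment, and report confidence intervals.

This recommendation rests on limited evidence from contusion and may not transfer to injected materials. Check it against the Basso scores and, ideally, mildly contused A/J positive controls. A measure that cannot detect known damage cannot clear the gel.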